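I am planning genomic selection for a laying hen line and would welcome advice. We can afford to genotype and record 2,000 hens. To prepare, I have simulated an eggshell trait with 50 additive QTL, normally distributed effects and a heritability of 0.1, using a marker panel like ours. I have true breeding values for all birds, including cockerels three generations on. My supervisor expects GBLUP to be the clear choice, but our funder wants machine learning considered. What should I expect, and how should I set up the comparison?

Expect a tuned random forest to have a real chance of beating GBLUP, by a modest margin. It needs no gene interactions to do so. The variance from a locus is 2p(1−p)a², given allele frequency p and effect a, and a few of your 50 will account for a large share. A forest can favour the markers that track them, whereas GBLUP treats all markers as equally promising. Having just 2,000 hens and a heritability of 0.1 works in the forest's favour.

First, vary QTL number, since it largely decides the outcome. Simulate 50, 100 and 5,000, each set contained in the next. The forest will probably lose its lead by 100 and shed roughly a tenth of a unit of correlation by 5,000, with GBLUP almost unchanged. Cross these with heritabilities of 0.1 and 0.5 and nested references of 1,000 and 2,000 hens. Neural networks are more promising at 10,000 birds or more, and support vector regression will probably trail GBLUP slightly.

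Second, reserve one replicate for tuning, including the number of markers tried per split and the leaf size. Freeze the settings and fit each model to the same 20 fresh replicates.

Third, correlate the cockerels' predictions with their true breeding values. Subtract GBLUP's correlation within each replicate, then give the mean difference and its standard error for every scenario.

Fourth, regress true values on predictions. GBLUP's slope should be about one. The forest's should exceed one, because it understates the spread even when it ranks well.

Keep any run where the forest is more accurate in cockerels than in training hens. Fitting the hens' noise can cause this, and training on true breeding values should reverse it.

Finally, check how much variance the top regions explain in your real birds. These expectations come from a single simulation design, and major genes on a polygenic background remain untested. Include Bayesian variable selection before declaring an overall winner.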